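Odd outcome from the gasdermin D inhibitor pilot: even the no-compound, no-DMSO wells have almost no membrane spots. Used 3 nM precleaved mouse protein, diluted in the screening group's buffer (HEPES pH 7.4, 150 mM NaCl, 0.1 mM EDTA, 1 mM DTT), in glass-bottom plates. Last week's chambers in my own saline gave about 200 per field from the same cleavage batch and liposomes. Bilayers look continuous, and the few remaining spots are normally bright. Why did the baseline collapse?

Most likely it's the DTT. At 1 mM it can suppress stable membrane association of nanomolar gasdermin D, possibly by disturbing cysteine acylation or thiol interactions needed for assembly. This may not hold for every preparation, so first compare spot counts in screening buffer with and without DTT. If omitting it restores them, screen without reductant, since TCEP and mercaptoethanol can do the same. Otherwise:

- At 3 nM without carrier, adsorption to tubes, tips or well walls can be severe. Add 0.1 mg/mL fatty-acid-free BSA after bilayer formation and to the diluent. Dilute at the last moment in low-binding tubes.
- If your saline contains calcium or magnesium, switching to EDTA may have altered binding or the bilayer. Restore those ions.
- Plate glass can give continuous but immobile bilayers. Check by FRAP and clean more thoroughly if needed.

Test both buffers in both vessels with one aliquot, adding a DTT-free BSA condition in the plate. Rescue by BSA points to adsorption. If even your original conditions fail, cleave fresh protein. Recheck inhibitor potency with BSA, which can bind compounds.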